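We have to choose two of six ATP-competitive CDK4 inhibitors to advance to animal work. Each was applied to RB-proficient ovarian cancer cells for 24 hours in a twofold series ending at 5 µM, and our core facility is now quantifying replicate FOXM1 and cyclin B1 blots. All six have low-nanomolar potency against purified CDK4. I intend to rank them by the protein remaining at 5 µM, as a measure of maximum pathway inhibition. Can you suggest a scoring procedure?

Score each compound within its own selective range, because the 5 µM lane could scramble your ranking. Both markers disappear as cells arrest in G1, but they can partly return if a compound also reaches CDK1 or CDK2 and stops cells in G2/M. An excellent inhibitor at 500 nM could therefore look mediocre at ten times that dose.

1. Have all six profiled across the CDK family on one platform, since selectivity estimates vary between laboratories.

2. Convert each Ki with IC50 = Ki × (1 + [ATP]/Km), taking the ATP Km of the relevant kinase. Allow for serum binding, and flag doses that might approach CDK1 or CDK2 inhibition. Do not exempt a compound just because it is several hundredfold selective.

3. Plot every dose relative to vehicle, with no requirement that the curve keep falling. For flagged compounds, anticipate a valley followed by an incomplete recovery. Record each marker's minimum, the dose at which it occurs and the rise from there to 5 µM. Accept only rises that replicate.

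4. Obtain matching DNA histograms, phospho-RB measurements and cell counts. Doses giving G1 accumulation and reduced phospho-RB are candidates for scoring. Exclude those at which markers and the G2/M fraction climb while growth remains inhibited. Where growth recovers, check compound stability and cellular escape.

5. Test the same doses on RB-deficient cells, with a well-characterised, more selective inhibitor as a benchmark. Exclude doses with substantial activity there, even if neither marker rebounded.

6. Rank compounds on the depth and potency of suppression across the remaining doses, and on window width. Calculate that width as the highest acceptable dose divided by the lowest dose giving clear G1 arrest. Report it as a lower bound if 5 µM is still acceptable.

Favour the two that combine strong suppression with a wide window. Describe any rebound as probable off-target activity, since these correlations cannot identify the kinase responsible.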